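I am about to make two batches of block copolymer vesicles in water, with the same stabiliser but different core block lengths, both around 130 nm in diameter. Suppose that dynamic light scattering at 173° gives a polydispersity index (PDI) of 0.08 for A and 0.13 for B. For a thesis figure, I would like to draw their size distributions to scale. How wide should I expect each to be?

You would be rebuilding an entire distribution from one statistic that does not treat its members equally. Such a statistic behaves like a recording of a crowd: a few loud voices alter it, and many quiet ones are lost.

Aggregates are the loud voices here, and small particles the quiet ones, which probably accounts for much of the mismatch between PDI and real width. Taking square roots would give you 28% for A and 36% for B. Yet √PDI can be about twice the spread of a narrow batch and slightly below that of a mixed one. Those sizes come from a single polymer family and provide no correction factor. Your drawing could get both the widths and their order wrong.

So expect no particular width. Being under 0.1 would not make A narrow, and B might be the tighter of the two.

Before drawing anything, look at both by transmission electron microscopy, which can reveal small spheres that scattering misses. Follow with small-angle X-ray scattering on dispersions of about 1% w/w, down past q ≈ π/R, R being the radius at the membrane's centre. Use a vesicle model in which radius and thickness each have a Gaussian distribution. Model the instrumental smearing or omit affected points near the beamstop, since smearing imitates breadth. Draw your curves from the fitted mean radius and standard deviation, with a micrograph beside each.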